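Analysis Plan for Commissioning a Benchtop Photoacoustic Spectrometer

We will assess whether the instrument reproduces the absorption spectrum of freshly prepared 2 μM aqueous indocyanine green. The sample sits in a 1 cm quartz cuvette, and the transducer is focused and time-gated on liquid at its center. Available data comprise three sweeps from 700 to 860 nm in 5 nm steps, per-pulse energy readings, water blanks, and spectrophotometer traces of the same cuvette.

The analysis will be a direct comparison of the two spectra. Such a comparison becomes unreliable when aqueous ICG is held in narrow PTFE tubing, where dye adsorbs to the wall and gives a redder spectrum than the solution. Here the signal comes from bulk liquid in a wide quartz cell, and both instruments examine the same sample. No additional container controls are needed.

1. We will divide each gated amplitude by its pulse energy and average the pulses at each wavelength.
2. We will subtract the water blank, processed in the same way.
3. We will account for light absorbed on the way to the center by dividing by 10^(−A/2), where A is the absorbance across the full centimeter.
4. We will scale each sweep and the absorbance trace to their maxima and overlay them.
5. We will report the difference in peak position, the root-mean-square residual and the spread among sweeps.

Both curves should peak near 780 nm. A reproducible disagreement exceeding one wavelength step will prompt a check of laser tuning and the energy meter's spectral response.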